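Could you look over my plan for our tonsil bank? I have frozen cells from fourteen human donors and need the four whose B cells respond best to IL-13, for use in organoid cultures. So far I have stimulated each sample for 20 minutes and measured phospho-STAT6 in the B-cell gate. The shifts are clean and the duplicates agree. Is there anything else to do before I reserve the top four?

Choose them on next-day CD23 induction. Donors differ in a truncated IL-13Rα1 isoform that triggers STAT6 phosphorylation while suppressing later responses, so your brightest samples may respond poorly. Culture negatively selected B cells with and without 20 ng/mL IL-13 for about 24 hours. Rank on the CD23-positive percentage of live B cells in the treated well minus that in the untreated well. Freshly isolated cells are an unsuitable baseline because CD23 falls in culture. Keep pSTAT6 as supporting information. The donor evidence is limited, so confirm your tonsil choices from second vials.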